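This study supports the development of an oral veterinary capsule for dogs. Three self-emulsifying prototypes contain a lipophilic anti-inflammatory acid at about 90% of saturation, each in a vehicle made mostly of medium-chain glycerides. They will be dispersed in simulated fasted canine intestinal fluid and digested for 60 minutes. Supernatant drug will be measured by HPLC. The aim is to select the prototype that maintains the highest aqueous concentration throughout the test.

Prototypes will be ranked by their minimum aqueous concentration. The 60-minute value will not serve as that minimum, because drug can enter dense oil and precipitate early in digestion and then partly return.

The expected maximum will be sampled just before enzyme addition, when drug-bearing droplets remain in the supernatant. The expected minimum will be sampled 5 minutes after addition. This timing rests on limited evidence and needs checking in canine medium, so each prototype will first be piloted during dispersion and at 5, 10, 15, 30 and 60 minutes. The low sample will move to the pilot's minimum if that differs.

Digestion samples will receive lipase inhibitor immediately. All samples will be centrifuged identically, and oil above the pellet will be excluded. Percent aqueous will be 100 × aqueous concentration / uncentrifuged total, corrected for enzyme and titrant dilution. Ranking will use absolute concentrations because loadings differ. Unless the high sample approaches the total and the low falls well below it, the time course will be re-examined.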